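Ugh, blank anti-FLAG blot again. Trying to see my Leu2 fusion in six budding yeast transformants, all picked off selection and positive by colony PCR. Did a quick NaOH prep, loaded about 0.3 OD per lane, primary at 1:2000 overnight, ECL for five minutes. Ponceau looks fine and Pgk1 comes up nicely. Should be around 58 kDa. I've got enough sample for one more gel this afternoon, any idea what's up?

With all six blank and Pgk1 fine, I'd suspect something they share, either the FLAG detection or the construct. Unless this antibody has recently worked on something else, detection is my first bet, so the most useful lane this afternoon is a known FLAG-tagged lysate, even a borrowed one.

Run that alongside the untagged parent and your transformants at 0.6 to 1 OD per lane, if you have enough. Use fresh primary at 1:500 to 1:1000 in TBST, and the most sensitive ECL available. Check that the secondary matches the FLAG antibody's host, since Pgk1 only vouches for it if you used the same one. Also check the clone, because M1 needs calcium and a free N-terminal FLAG, whereas M2 is much less fussy. Keep the membrane whole so you can see any cleavage products. While the gel runs, spot the positive control on nitrocellulose for a quick dot blot.

If the control is blank, replace the antibody or secondary. If it works and your samples stay blank, sequence across the promoter, junctions and tag. Colony PCR won't reveal a frameshift, a missing start codon or a stop left before a C-terminal tag, and all six could have inherited the same mistake. If the host is leu2 and your selection marker is something else, patch them onto medium without leucine today. Growth would suggest that the fusion is being made, though very little is needed.

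If the sequence is right, the protein is probably scarce or unstable. Check that the promoter was on, as GAL needs galactose without glucose, and the native LEU2 promoter is turned down by leucine. Next time, harvest in mid-log phase and use a TCA prep to limit degradation. If you have only a single FLAG, switching to 3xFLAG often makes the difference, and immunoprecipitating from 20 to 50 OD units is a good fallback.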